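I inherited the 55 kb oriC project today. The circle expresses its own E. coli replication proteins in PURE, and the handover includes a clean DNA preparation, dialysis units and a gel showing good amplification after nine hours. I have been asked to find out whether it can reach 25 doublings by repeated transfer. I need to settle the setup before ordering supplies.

I should stay in bulk and add 8% (w/v) dextran 200,000 to every reaction and its outer buffer. My instinct was to encapsulate, since small freeloading circles replicate faster. But they probably need breakage and religation to appear, and curbing that could buy enough time.

I'll dilute by each round's supercoiled yield divided by input, summing log2 of those ratios to 25. That approaches the limit of the evidence, and the mechanism is uncertain, so I'll watch for smaller bands beside a no-dextran lineage kept for three rounds or more.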